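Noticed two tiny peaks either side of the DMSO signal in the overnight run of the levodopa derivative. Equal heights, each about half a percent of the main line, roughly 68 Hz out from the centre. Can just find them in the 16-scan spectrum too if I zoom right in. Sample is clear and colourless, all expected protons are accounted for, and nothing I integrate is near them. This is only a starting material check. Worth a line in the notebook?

Those are the carbon-13 satellites of the residual DMSO-d5 signal, and they're entirely normal. About 1.1% of carbon is carbon-13, which splits the attached proton's signal into a doublet. Each half is therefore about 0.55% of the main line, and the coupling of roughly 137 Hz puts them just where you see them.

They don't need recording, but "13C satellites of DMSO visible, spectrum consistent with expected structure" would cover it. Your starting material passes the check, so go ahead and use it.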